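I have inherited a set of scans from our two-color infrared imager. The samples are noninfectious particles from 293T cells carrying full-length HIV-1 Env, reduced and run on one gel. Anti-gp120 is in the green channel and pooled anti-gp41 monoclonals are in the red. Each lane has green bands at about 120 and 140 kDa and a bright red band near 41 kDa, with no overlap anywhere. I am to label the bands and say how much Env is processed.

Antibodies that stain free gp41 brightly can miss the same sequence within gp160, even when pooled. Reading both channels on one membrane does not change that. Since gp160 can run near 140 kDa, my upper green band is probable precursor, and calling it gp120 would inflate cleavage by its whole share.

I will confirm that our strain has the 2F5 epitope in the membrane-proximal external region (MPER), then probe a second membrane with 2F5 at 2 µg/ml, including known gp160 and Env-free particles. Faint specific signal at 140 but not 120 kDa would support precursor. A dark channel tells me nothing unless comparable control gp160 shows up.

For support, complete PNGase F digestion should leave anti-gp120 products near 60 and 90 kDa if precursor is present, and the lectin GNA should favor the upper band.

If these agree, I will estimate cleavage as lower/(lower + upper) from unsaturated, background-subtracted green signal alone. Evidence for this antibody blind spot is thin, so I need those checks on our own construct.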